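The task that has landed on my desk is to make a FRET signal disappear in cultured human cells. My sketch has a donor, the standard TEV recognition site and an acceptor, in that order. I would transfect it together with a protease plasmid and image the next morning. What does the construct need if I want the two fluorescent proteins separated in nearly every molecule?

I can't count on a night with the protease. In human cells, this layout with Cerulean and Venus is only partly cut, keeping over half its FRET even at a high protease dose. Putting methionine at P1′, just after the cut, would be worse, since it nearly abolishes cleavage. What I need is FLAG immediately behind the P1′ glycine, which gives nearly complete cutting with far less protease plasmid. I'll order the Cerulean–Venus version with glycine and FLAG, transfect 100 ng of each plasmid per well of a 12-well plate, and measure against reporter-only cells.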